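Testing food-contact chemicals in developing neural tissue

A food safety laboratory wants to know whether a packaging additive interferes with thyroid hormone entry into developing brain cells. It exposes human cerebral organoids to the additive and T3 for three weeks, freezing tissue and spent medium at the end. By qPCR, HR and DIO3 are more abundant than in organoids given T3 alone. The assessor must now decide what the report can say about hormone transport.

In brain organoids under prolonged T3 exposure, responsive genes can rise even when hormone transport is inhibited. The MCT8 blocker silychristin can raise them above T3 alone, and so can the deiodinase inhibitor iopanoic acid. Other transporters may keep signalling going, but the increase is unexplained. The additive's expression profile therefore neither excludes blockade nor reveals a mechanism. The deciding evidence is how much T3 the tissue removes from its medium.

A complete experiment includes vehicle, 20 nM T3, and T3 with each of the additive, 100 µM silychristin and 30 µM iopanoic acid. Wells containing T3 but no tissue account for losses to plastic and decay. Give the compounds 24 hours before T3, then continue both for two to three weeks, keeping six to ten organoids in 4 mL. Sample at one fixed time, 48 to 72 hours after the last complete medium change, and measure T3, 3,3′-T2 and 3′-T1 by LC-MS/MS.

First calculate the primary endpoint:

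Depletion = 1 − (T3 with organoids / T3 without organoids)

Expect uninhibited tissue to remove roughly four fifths, and the reference inhibitors to cut that by half or more. Set cutoffs from pilot batches of each line, and reject runs whose positive control fails. Examine size and apoptosis, since toxicity also lowers depletion.

Next calculate T2 / (T2 + T1). Reduced depletion with a share resembling T3 alone, usually somewhat under half, suggests impaired transport. A share around nine tenths or higher suggests impaired deiodination. Compare the summed metabolites with the T3 lost, in molar units, to see how much remains unaccounted for.

Expression serves as supporting evidence, as do SOX2-positive nuclei, whose decline under T3 should be softened by either inhibitor.

The evidence for these signatures is narrow, and off-target effects remain possible. Recheck the reference responses before moving to lower doses, T4 or a model with a blood–brain barrier.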